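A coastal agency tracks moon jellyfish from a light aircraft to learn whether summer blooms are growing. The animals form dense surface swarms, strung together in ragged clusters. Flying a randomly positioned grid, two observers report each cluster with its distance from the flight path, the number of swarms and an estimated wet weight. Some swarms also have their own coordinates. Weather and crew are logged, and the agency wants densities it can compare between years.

Let true biomass density be D and searched length be L. A distance bin of width h, counting both sides, holds an expected biomass of 2hLD. Observers see a fraction q(x) at distance x and package it into reports of mean weight s(x). Hence:

Recorded biomass ≈ 2hLDq(x)

Number of reports ≈ 2hLDq(x)/s(x)

A cluster straddling the path may yield a report from each observer, while a remote one yields just one. Thus s can rise with x, making reports rarer and heavier although q is unchanged. A detection function, even with a size covariate, mistakes this for loss and divides each weight B by a fitted probability p. The estimate grows by Σ(B/p)/ΣB, so a false p of one half doubles it. Only the first equation is free of s, which dictates the procedure.

1. Plot report count, swarms per report, total swarms and total biomass in equal bins, pooled and yearly, using swarm coordinates where available. Let the two totals decide the model.

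2. Bootstrap transects to see whether noise or a few giant clusters could mask a decline. If totals decline, move the cutoff inward or fit detection to individual swarms, with swarm biomass as a covariate.

3. If totals are level out to w, treat q as constant. Adding the bins gives the strip estimate ΣB/(2wL), using only biomass within w. Including whole clusters that cross the edge suits a consistent index but overstates absolute density.

4. Bootstrap transects for intervals, and confirm that smaller widths agree.

5. To compare years, calibrate observers against independent weights of the same swarms and within-flight report counts. Fit log-link models for weight per report (gamma) and report counts (Tweedie, with log effort and log observer efficiency as offsets). Choose weather terms by AIC, check simulated residuals and use random space-time interactions for sparse strata. Multiply predictions at common conditions and sum by area, carrying through both uncertainties.

The strip estimates Dq, so it remains a relative index unless surface availability and sighting probability are known.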